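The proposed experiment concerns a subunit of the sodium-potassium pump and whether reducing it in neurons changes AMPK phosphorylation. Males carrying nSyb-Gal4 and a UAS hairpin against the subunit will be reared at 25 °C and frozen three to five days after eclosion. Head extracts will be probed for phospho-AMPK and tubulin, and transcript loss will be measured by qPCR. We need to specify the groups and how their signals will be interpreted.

**Groups.** The reference group will carry nSyb-Gal4 and a hairpin with no fly target, in the knockdown's background where possible. Two or three driven hairpins against unrelated genes will indicate variation between lines, with allowance for real effects of their own. Driver-only and undriven males will test the driver and insertion alone.

**Rationale.** Driven hairpins raise phospho-AMPK in young male heads to around two or three times the driver-only level without needing a target. Groups that express no hairpin cannot identify that rise as nonspecific, and qPCR establishes only that the transcript fell.

**Calculation.** About six independent samples per genotype will be balanced across gels and normalized to tubulin. We will estimate the knockdown's fold change over the non-targeting group, accounting for gel, and display the other controls beside it.

**Decision.** A value within the spread of driven controls will count neither for nor against the subunit's involvement, however significant its difference from driver-only flies. A value clearly above that spread will be reported as probably specific, and we will follow it with an RNAi-resistant rescue.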